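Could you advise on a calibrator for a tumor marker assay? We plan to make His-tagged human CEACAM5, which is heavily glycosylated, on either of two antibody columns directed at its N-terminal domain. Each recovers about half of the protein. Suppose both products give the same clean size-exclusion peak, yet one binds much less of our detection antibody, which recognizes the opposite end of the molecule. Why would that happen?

First run both columns from a single harvest, with the same elution and size exclusion, so that you can separate a column effect from batch variation. Capture equal amounts by the tag and titrate the detection antibody, any other assay antibody and both column antibodies in replicate ELISA wells. Confirm any gap with a fresh harvest and surface plasmon resonance.

In HIV-1 Env trimers, which are also heavily glycosylated, the purification antibody can change binding far from its own site while overall shape looks normal. For CEACAM5 this is a risk to test, and Env can't tell you which direction to expect.

A column that keeps half of a mixed population selects whole molecules, so features anywhere on them can come along with capture. The feature responsible is unsettled even in Env. Different columns can recover trimers with different distant glycans, which may explain the binding, but a column might instead select or induce a lasting conformation.

If the gap follows the column, adopt the one that best preserves your assay's epitopes and make every calibrator lot on it.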